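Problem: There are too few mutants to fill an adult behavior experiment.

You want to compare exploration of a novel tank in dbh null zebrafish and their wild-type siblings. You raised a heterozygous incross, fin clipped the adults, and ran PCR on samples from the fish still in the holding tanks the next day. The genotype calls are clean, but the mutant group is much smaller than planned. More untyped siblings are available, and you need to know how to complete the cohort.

Most people would first clip more fish in the same way, assuming that fewer mutants reach adulthood. However, dbh homozygotes grow up at Mendelian ratios. They often die after routine anesthesia in 0.16 mg/ml tricaine, so repeating the session could destroy the remaining mutants. They survive 0.08 mg/ml, and the main remedy is to give that dose to all untyped fish, starting with the first.

1. Review the earlier session. Look up the concentration, count every fish clipped, and genotype any saved fins or carcasses from those that died. Deaths mainly among homozygotes point to the procedure.
2. Work out the expected yield, which is N/4 with a standard deviation of √(3N/16). For 48 offspring, that means 12, give or take 3. Allow for this variation and for spares when deciding how many to screen.
3. Make the new bath from 4 ml of buffered 4 mg/ml tricaine and 196 ml of system water. Do not compromise on a dose between the two, because none is known to be safe.
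4. Treat fish singly. Clip promptly when balance and the response to a light tail pinch are gone but gill movement remains steady.
5. Be patient with slow fish and leave the concentration alone. Let any that stay reactive recover without a clip, and settle on another approach with your veterinarian.
6. Put clipped fish into clean system water at once. Flush the gills if breathing falters, stay until swimming is normal, and check again later that day and in the morning.
7. Log recovery times and deaths against genotype. This matters because the half dose is a working value from one laboratory, with no dose-response curve behind it.

If you need another generation, breed heterozygotes. Homozygotes sometimes die during mating or shortly afterward, so using your behavior animals as parents could shrink the cohort again.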